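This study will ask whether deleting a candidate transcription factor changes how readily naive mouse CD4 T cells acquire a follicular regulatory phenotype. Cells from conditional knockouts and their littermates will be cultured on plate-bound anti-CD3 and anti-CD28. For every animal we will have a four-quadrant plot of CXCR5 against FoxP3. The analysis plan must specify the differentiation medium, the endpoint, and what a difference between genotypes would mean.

Both genotypes will be activated in 5 ng/mL TGF-β plus anti-IFN-γ and anti-IL-4, starting at 10 µg/mL per blocker. We exclude the familiar Treg and Tfh supplements, since IL-2 addition curbs CXCR5 and combined IL-6 and IL-21 leave scarcely any FoxP3. The endpoint is the double-positive percentage per mouse at day 3.5, gated on wells without TGF-β. Littermate controls should reach roughly 40%.

It is clear that early TGF-β drives both markers. How it raises CXCR5 is unsettled: it may act directly, or partly by dampening IL-2 signalling. A lower yield in the knockout would therefore not identify either route, and neither would counting cells after adding or blocking IL-2.

That uncertainty does not alter the medium. Endogenous IL-2 supports FoxP3 while permitting CXCR5. Neutralising it lowers total FoxP3 and favours CXCR5+FoxP3− cells, without an established change in double-positives, so anti-IL-2 is also excluded.

We will give TGF-β as the sole cytokine from time zero and report any genotype effect as a difference in yield.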